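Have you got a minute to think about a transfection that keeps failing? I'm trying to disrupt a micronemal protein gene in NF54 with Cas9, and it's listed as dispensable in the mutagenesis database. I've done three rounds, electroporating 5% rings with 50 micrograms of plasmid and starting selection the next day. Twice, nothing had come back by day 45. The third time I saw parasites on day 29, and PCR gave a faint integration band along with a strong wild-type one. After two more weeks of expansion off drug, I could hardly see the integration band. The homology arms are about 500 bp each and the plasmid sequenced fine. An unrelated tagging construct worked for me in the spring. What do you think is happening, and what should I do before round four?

Most likely the edit works, but the knockout grows poorly and wild type overtook it. A database call of dispensable doesn't exclude a substantial cost. A weak guide is next, though that alone wouldn't explain the fading band. Leftover donor plasmid can also produce a fading PCR artifact.

Sequence both junctions from your earliest DNA using primers outside the arms, with wild-type DNA plus plasmid as a negative control. If integration is real, clone now by limiting dilution from the earliest material, keeping plates for five weeks because late wells are your best candidates.

For round four, use two guides separately, put a resistance cassette between the arms, maintain selection and clone immediately. Run your tagging construct alongside. If you grow NF54 in human serum, try Albumax in parallel, since losing an invasion ligand can cost less there, though your protein may differ. If round four fails, or you mainly want the phenotype, switch to DiCre.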